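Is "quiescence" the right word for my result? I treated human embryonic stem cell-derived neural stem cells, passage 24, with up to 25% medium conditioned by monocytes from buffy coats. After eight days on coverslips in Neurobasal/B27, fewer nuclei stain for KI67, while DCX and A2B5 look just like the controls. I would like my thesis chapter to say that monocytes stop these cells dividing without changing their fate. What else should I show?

Most people would first add a quiescence marker or count more coverslips, but neither checks whether these cultures could have shown differentiation. Neurobasal/B27 can keep DCX and A2B5 flat while monocyte factors still lower KI67. Passage 24 adds a second problem, because extended passaging can abolish the glial response and weaken the neuronal one.

Thaw cells below passage 10 and repeat in KnockOut DMEM/F-12 plus 2% B27, with Neurobasal/B27 alongside. Give both the same conditioned batch at 5%, 12.5% and 25% for eight days. Match each dose with identically incubated cell-free medium, and include a known differentiation inducer in each base.

Across independent repeats, fit percent positive ~ conditioning × basal medium × dose + (1 | experiment) for each marker. The interactions tell you whether the response depends on the base.

The evidence for masking is exploratory and limited to one line, so this comparison is also your check that it applies to yours. Meanwhile, write that markers were unchanged in Neurobasal/B27 at passage 24 and that masking remains possible.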